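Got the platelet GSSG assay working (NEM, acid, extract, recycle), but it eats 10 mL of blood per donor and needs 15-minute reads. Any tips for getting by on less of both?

Your best gain is to shrink the volumes so that more of the platelets end up in the well. I'd aim for 2 to 3 mL of blood and 5-minute reads, making these changes in order:

1. Pellet the NEM-treated platelets and extract in just 50 to 60 µL of acid. Adding PGE1 at about 1 µM before spinning limits clumping. Extract the NEM in narrow tubes so you can recover the aqueous layer.
2. Use half-area plates at 100 µL, or 384-well plates at 50 µL, which keep the path length with less sample.
3. Make extract 20 to 30% of the well volume, with enough phosphate to hold the pH near 7.5 and identically processed standards. At that loading, dichloromethane carryover can halve the reductase rate, and chloroform or ethyl acetate cost more. Try three five-volume extractions with 1-octanol, which barely dissolves in water, keeping the lower layer.
4. Double or triple the reductase and read at 30 °C, fitting slopes to readings every 15 to 20 seconds. The blank rises too, so judge by how well your lowest standard separates from it.

Concentrated extracts carry more NEM into the well, so spike a finished one with GSSG and add an extraction if recovery is below about 85% of the same spike in buffer. Compare old and new methods on a few split donations, counting platelets and keeping red cells out.

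If sensitivity still falls short, a luminescent glutathione assay or LC-MS/MS needs fewer cells, though at a higher cost.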